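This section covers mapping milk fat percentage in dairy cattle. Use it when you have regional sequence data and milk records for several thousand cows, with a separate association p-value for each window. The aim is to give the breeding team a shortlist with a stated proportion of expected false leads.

1. Group tightly linked variants, since their effects cannot be reliably separated.
2. Make control genotypes, called knockoffs, by sequential regression. Fit each dosage on correlated neighbors outside its group and their knockoffs so far, then add permuted residuals to the predictions. Avoid defaulting to hidden Markov knockoffs. With marginal p-values, even 50 states can admit excess false leads among both common and rare variants, whereas regression tends to stay on target.
3. Produce five sets jointly to steady the selection.
4. Calculate −log10(p) identically throughout, accounting for ancestry and relatedness, because knockoffs do not remove herd structure.
5. Subtract the median of each window's other scores from its highest. Among differences reaching t, count R real and K knockoff winners. Shortlist real winners at the smallest t for which (1 + K)/(5 × max(1, R)) is within your target, since this estimates the false proportion.
6. Validate generator and score as a pair, because performance in humans may not transfer to cattle. Analyze hundreds of traits simulated from your cows' genotypes. Average the proportion of shortlisted windows without a causal variant, scoring empty lists as zero.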